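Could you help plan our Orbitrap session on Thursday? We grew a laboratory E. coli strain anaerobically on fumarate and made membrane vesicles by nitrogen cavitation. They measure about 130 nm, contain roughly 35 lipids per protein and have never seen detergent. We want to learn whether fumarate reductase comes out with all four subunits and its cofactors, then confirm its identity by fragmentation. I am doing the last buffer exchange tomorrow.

Native vesicles carry roughly twentyfold less lipid per protein than lipid-rich synthetic liposomes, so releasing their complexes should take only mild supercharging. They also aggregate readily. The familiar glycerol-free recipe with a strong supercharger overlooks your need for a long, steady spray. Glycerol itself raises charge modestly and stabilizes membranes.

Tomorrow, finish the 100 kDa cleanup at about 300 μg/mL protein in 500 mM ammonium acetate plus 5% (v/v) glycerol. Reserve a control without it.

On Thursday, use matched, uncoated 4–5 μm tips with a platinum wire at 1.2–1.5 kV. Begin at 300 °C, −160 V desolvation and 5 V collision voltage. The concentration is provisional, so verify that glycerol resolves more complexes than the control under identical conditions and sustains about 2,000 microscans.

Then isolate your candidate and identify it using electron capture with collisional activation. Eject subunits separately, accounting for the precursor's mass, charge and cofactors. The enzyme's large exposed catalytic portion should favor detection.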